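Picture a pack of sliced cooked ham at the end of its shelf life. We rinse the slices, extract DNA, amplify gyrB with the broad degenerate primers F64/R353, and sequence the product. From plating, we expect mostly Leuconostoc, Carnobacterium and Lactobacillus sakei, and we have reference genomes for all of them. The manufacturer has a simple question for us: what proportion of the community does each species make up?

Your instinct is to count only gyrB. But these primers also amplify its paralogue, parE, which supplies roughly 60–95% of Leuconostoc and Carnobacterium reads and only about 30% of L. sakei reads. Discard it and you undercount the first two severalfold, flattering L. sakei. So assign reads against both genes, add each species' gyrB and parE reads, and divide by the sample's total for both. Don't halve anything, because pooling does not appear to inflate these species. The evidence is limited, so check your semiquantitative estimates against a mock community.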